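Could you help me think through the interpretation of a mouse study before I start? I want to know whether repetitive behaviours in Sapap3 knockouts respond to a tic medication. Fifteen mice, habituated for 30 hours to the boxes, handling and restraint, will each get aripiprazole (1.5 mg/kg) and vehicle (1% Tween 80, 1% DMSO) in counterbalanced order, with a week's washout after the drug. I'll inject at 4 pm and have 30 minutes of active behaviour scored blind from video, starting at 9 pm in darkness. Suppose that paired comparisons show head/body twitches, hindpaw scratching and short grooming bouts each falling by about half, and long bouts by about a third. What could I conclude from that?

A mouse injected at 4 pm experiences brief restraint and a needle, then has five hours to settle before being scored in its naturally active dark period. Handling provokes grooming, but that response should have faded by then, and the habituated animal receives the same treatment on its vehicle day. The wait is unlikely to outlast the drug, since aripiprazole binds D2 receptors tightly and acts for hours. A week should be ample for washout in a mouse.

The more serious possibility is that the mouse is drowsy and does less of everything. Scoring 30 minutes of active behaviour removes the simplest version of this problem, because extra sleep or rest cannot dilute the counts. An awake mouse could still be slowed, but explaining a halving of twitches and scratches would require substantial motor suppression. That is unlikely five hours after a modest dose of a partial agonist with little tendency to cause catalepsy. The smaller fall in long bouts is compatible with some selectivity, although it does not prove it. Movement speed and the time needed to accumulate 30 active minutes, both available from the videos, would reveal any marked slowing.

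The supported conclusion would be that a single dose of aripiprazole reduces repetitive behaviours during activity in Sapap3 knockouts, by about half for twitches, scratching and short grooming bouts, and by a third for long bouts. This fits a tic-like component in the phenotype. It would not establish that the movements are tics, since aripiprazole also affects other behaviours, and claiming that short bouts respond more would require comparing the two effects directly.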